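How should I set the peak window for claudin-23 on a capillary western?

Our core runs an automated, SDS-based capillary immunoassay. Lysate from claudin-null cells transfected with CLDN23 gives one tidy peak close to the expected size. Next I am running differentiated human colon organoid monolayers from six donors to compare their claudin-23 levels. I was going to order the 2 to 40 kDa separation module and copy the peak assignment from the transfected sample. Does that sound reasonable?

Order the broad module, and wait to assign the peak until you have depleted claudin-23 in the organoid cells.

Your control shows that the antibody recognizes the protein, but it does not establish where the endogenous form migrates. Claudins assemble with one another, and some assemblies survive SDS, which matters in a capillary just as in a gel. On conventional blots, claudin-23 can run near 32 kDa in transfected cells and near 130 kDa in colonic epithelial cells. Your narrow window could make every donor look negative.

1. Choose a separation range of roughly 15 to 250 kDa. The usual 12 to 230 kDa module is suitable. Inspect the entire trace.
2. Keep the transfected lysate as a monomer reference. Test cross-reactivity with claudin-null cells expressing other single claudins.
3. In one organoid line, prepare a non-silencing control and two independent CLDN23 knockdowns, or use a knockout with its matched control. Confirm that depletion worked, and check that junctional immunostaining falls.
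4. Overlay the traces. Accept peaks that shrink with depletion, whatever their apparent size. A peak that persists despite effective depletion is probably nonspecific, even if it lines up with the transfected sample.
5. Set integration windows around the validated peaks. Measure their areas within the linear range and normalize to total protein.
6. Match confluence and differentiation across donors, because claudin-23 rises as intestinal cells differentiate.
7. Report the observed masses with your lysis, reduction and heating conditions.

If a high peak passes, divide its apparent mass by the monomer's on the same instrument. A ratio near four is compatible with a tetramer, but other claudins could be present and membrane proteins often migrate anomalously. Call it a knockdown-sensitive peak consistent with an SDS-stable oligomer.

Do not simply move your window to 130 kDa. That value rests on one cell line and one antibody, and your cells and instrument may give another.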